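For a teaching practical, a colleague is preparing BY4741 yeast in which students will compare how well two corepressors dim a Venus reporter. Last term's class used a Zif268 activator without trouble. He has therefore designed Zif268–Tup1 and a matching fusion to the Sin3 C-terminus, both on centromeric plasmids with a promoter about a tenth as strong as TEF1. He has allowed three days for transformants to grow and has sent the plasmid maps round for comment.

Both maps share a feature that could leave the class without cells. Yeast that readily accepts a Zif268 activator can barely grow when Zif268 carries either of these corepressors, and expression at his chosen level is already enough to cause trouble. Allowing a few extra days is unlikely to rescue the plates. The suspected cause is repression of native genes near chance copies of the short Zif268 site.

He should keep the corepressors and move each onto TetR, whose 19-base operator is far more selective. Each protein should run from TetR through an SV40 nuclear localisation linker to the repression domain, under the HAC1 promoter. Venus needs four tet operators in its promoter, and that reporter alone provides the unrepressed control. Colonies should then appear on his schedule, with Tup1 dimming the cells much more than Sin3. Students can confirm that the effect comes from TetR by adding 50 µM tetracycline.

Support for this warning is limited to qualitative growth observations, so he should do a trial transformation in BY4741 before term, including an empty vector for comparison.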